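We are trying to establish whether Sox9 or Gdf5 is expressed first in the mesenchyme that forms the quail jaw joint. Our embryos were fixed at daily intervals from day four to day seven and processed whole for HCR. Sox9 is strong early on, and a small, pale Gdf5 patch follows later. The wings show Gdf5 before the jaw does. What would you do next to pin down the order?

Repeat the HCR for both genes on fresh-frozen sections, because intact fixed heads can conceal faint early expression and create an artificial sequence. Wing signal cannot certify a negative jaw, and extra probe cannot either. Freeze heads unfixed, section the entire joint region at 12–20 µm, and fix on the slide. Revisit the Gdf5-negative days, going earlier until signal disappears. Score against no-probe controls in neighboring sections from several embryos, and leave the order undecided if onsets coincide. Evidence for this effect is limited, so check whether sectioning actually shifts your dates.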